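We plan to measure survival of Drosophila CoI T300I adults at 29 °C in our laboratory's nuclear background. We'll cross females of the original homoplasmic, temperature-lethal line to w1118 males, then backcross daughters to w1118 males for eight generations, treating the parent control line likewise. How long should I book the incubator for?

Drift in mutant load is the usual concern, but a homoplasmic line has no wild-type genomes to drift towards.

Your plan does resemble one in which a mutation loses its effect by being separated from a partner variant. T300I is lethal with leucine at CoIII residue 109, so remaking it in the proline-bearing mitochondrial DNA of most stocks, including tested w1118, gives healthy flies.

That requires a different maternal genome, however, and your w1118 flies are always the fathers. Every daughter inherits the original mutation and its leucine together, so your haplotype already matches. Go ahead with the crosses as written and plan around the published survival. Book a week, score deaths daily alongside the controls, and expect the mutants to die within five days.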